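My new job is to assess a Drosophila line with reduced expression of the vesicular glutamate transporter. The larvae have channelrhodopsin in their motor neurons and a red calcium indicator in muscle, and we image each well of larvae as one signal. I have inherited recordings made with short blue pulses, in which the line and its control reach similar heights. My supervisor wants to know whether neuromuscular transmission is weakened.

Those matching heights cannot settle it. In pooled worms, severe vesicle-loading defects can leave the calcium peak intact, probably because muscle compensates by becoming more excitable. The weakness shows as earlier fading under continued stimulation, presumably as usable vesicles run out. Short pulses would miss that.

I need new recordings, with a baseline followed by about two minutes of continuous light, in at least three independent batches. After subtracting the blue-light offset and checking retinal-free larvae, I will calculate N(t) = ΔF(t)/ΔF(peak) for each well. My score will be mean N(t) late in the stimulus, and a value below the control's would indicate greater fatigue.

I do not know that this carries over to flies, whose motor synapses use a different transmitter. I will therefore pilot a known release mutant beside the control, starting with a 90–120 second window, adjusting it for the best separation relative to scatter, and then fixing it. I will also track peak height and timing, since a feeble or late response can look sustained once normalised.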